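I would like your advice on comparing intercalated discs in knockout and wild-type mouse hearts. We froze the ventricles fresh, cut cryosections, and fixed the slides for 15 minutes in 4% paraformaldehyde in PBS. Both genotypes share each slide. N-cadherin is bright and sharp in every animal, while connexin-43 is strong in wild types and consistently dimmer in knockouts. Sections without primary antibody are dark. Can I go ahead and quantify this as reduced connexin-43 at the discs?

You can go ahead. Faint disc staining can be a preparation artifact when hearts sit overnight in paraformaldehyde, or when they are fixed in a glyoxal recipe containing acetic acid. Those cases call for trying plain 3% glyoxal in PBS before interpreting the signal. Your sections had only 15 minutes in buffered paraformaldehyde and no acid, which generally preserves useful contrast for both proteins. The bright N-cadherin and strong wild-type connexin-43 confirm that the preparation worked.

1. Keep the existing slides and protocol. Image matching ventricular regions with constant settings, making sure the brightest wild-type discs do not saturate.
2. Code the files so that the analyst cannot see the genotype.
3. Outline discs using N-cadherin, with a small, constant margin to include neighboring gap junctions.
4. Subtract background and measure connexin-43 intensity within those outlines.
5. Average the discs within each mouse, and compare genotypes using animals as replicates.

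Report any difference as reduced connexin-43 staining at discs. An immunoblot would help you distinguish a fall in total protein from redistribution.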